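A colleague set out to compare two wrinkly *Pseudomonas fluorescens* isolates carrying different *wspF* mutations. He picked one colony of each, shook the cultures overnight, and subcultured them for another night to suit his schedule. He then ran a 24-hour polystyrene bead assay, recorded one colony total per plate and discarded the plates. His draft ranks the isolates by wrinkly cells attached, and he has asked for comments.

The ranking is not yet supported, because nothing shows that the counted colonies were wrinkly. A single shaken night and a day with beads can leave something like a third of them smooth, probably through suppressors that cut matrix costs. His additional passage gave such variants longer to spread, and recovery from a bead is no proof of phenotype. Little is known about how the proportion varies among alleles, so he must measure it for each isolate instead of applying a fixed correction.

He should repeat the assay from at least three wrinkly colonies per isolate, omit the second night, and break up aggregates before sampling. Above all, he should plate every inoculum and every bead suspension, tallying the two colony forms separately against an age-matched ancestor.

For each form, the count per bead is colonies × dilution factor × recovery volume / plated volume. The revised draft should give wrinkly and total counts, plus the percentage smooth before and after attachment. Even then, any ranking applies to the populations as grown, since the forms may compete or attach together.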